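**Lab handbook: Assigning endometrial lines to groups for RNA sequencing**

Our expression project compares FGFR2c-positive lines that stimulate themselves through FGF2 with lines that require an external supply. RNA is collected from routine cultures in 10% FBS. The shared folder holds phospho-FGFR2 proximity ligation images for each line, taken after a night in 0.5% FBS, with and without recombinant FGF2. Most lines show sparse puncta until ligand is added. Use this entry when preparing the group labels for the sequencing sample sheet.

1. **Base labels on activity in 10% FBS.** The archived images are insufficient because overnight starvation can cut a line's FGF2 production while recombinant ligand still works. Self-stimulating lines could land in the negative group and blur the expression comparison.

2. **Prepare paired cultures.** After about 48 hours of growth, at 60–70% confluence, wash and change to either fresh 10% or 0.5% FBS for 16 hours. Do this for every line. Masking has been seen in only one endometrial line, reports from other labs are mixed, and some cell types sustain FGF loops without serum.

3. **Establish the signal's range in each medium.** For the closing 30 minutes, apply vehicle or 300 nM infigratinib, each with and without 10 ng/mL FGF2. The inhibitor reveals how much signal requires FGFR activity. All wells need the cofactor heparan sulfate at 5 µg/mL.

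4. **Measure receptor and ligand.** Fix for 30 minutes with 4% paraformaldehyde, run FGFR2/phospho-FGFR ligation with single-antibody background controls, and score puncta per nucleus. Stain wells without added ligand for FGF2 in both media, since this reveals whether starvation removed the supply.

5. **Test for stimulation by serum.** Wash extra full-serum wells and give them 30 minutes in low serum. Persistent signal makes a direct serum effect less likely.

6. **Confirm the ligand and its origin.** Compare overnight anti-FGF2 with matched IgG in full serum, using a species the probes ignore. Begin at 25 µg/mL and titrate, because this amount was set for organoid growth. Knock down FGF2 to show that the cells are the source.

7. **Complete the sheet.** Enter "autocrine" for FGF2-positive lines whose basal signal falls with inhibitor, neutralization and knockdown, even if extra ligand does little. Enter "no loop detected" for responsive lines at background in full serum. Accept an archived negative only if starvation preserves FGF2, and leave unresolved lines unassigned so they cannot dilute either group.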